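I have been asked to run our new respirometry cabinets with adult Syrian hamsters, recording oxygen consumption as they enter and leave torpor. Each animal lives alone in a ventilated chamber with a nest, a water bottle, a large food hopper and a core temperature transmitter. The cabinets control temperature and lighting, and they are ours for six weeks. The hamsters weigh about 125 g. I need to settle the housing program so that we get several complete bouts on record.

Most people would set winter conditions, fill the hoppers and wait. That takes about three months, so I would probably record only awake hamsters. They are facultative hibernators, and food shortage strongly triggers onset.

With approval covering restriction in the cold, I will give them days 0–20 at 5 °C with eight hours of light and normal feeding, aiming for 115–135 g. Then I will clear hoards, spare the nests, and give 10 g on day 21, 5 g on day 22 and 3 g daily afterward, with water throughout. Torpor should begin around day 31. Shortening acclimation is tempting, but animals may then stop cycling, probably because their brown fat is unready.

These timings come from one laboratory, and whether the ration means chow or sunflower seeds is unclear, so I will pilot one food. Failed arousal can kill. I will log temperature at least every 90 minutes, check breathing daily, agree on weight-loss and bout-length limits for rescue, and call the vet immediately if breathing is undetectable.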